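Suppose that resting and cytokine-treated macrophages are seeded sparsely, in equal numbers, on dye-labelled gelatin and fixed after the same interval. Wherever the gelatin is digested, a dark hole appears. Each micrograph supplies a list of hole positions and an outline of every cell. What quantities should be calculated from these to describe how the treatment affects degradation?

First split the holes: total = underlying + outside. A sum cannot reveal which term changed. Underlying holes accumulate with degrading cells, so divide by their number. Outside holes are counted over open gelatin, so divide by field area minus cell area. Flaws also resemble holes, so include a cell-free blank.

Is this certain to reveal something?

No. Outside counts can change far more in one mouse melanoma line, but macrophages need checking. Such holes might be footprints, so track cells on this gelatin and test conditioned medium before proposing secretion. Report both ratios whenever outside density exceeds the blank.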